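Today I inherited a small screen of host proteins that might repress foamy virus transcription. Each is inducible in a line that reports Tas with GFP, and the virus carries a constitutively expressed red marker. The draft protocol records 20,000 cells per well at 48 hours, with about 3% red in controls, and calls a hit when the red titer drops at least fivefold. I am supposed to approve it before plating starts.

This rule could discard the proteins we want. The red marker has its own promoter, so repressing the viral internal promoter may lower red titer only modestly. The larger effect should be in the green share of red cells. Titer would be the sensitive readout if the marker were linked to Tas, in which case overlap would stay high. I will score both quantities.

The wells are also undersampled. Most marked cells will probably lack Tas activity anyway, so I should assume a baseline share near 0.1. That gives only 60 double-positives per control.

Cells needed equal the target count divided by the product of red fraction and green share. For 400 events, or about 5% relative error, controls need roughly 133,000 cells. A repressor leaving 1% red and a share of 0.01 would need four million. Support for the baseline is limited, so a low-multiplicity pilot will set each condition's count.

For hits, I will check integration using colony counts from a single-cycle, constitutive drug-resistance vector, with an integrase inhibitor control.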